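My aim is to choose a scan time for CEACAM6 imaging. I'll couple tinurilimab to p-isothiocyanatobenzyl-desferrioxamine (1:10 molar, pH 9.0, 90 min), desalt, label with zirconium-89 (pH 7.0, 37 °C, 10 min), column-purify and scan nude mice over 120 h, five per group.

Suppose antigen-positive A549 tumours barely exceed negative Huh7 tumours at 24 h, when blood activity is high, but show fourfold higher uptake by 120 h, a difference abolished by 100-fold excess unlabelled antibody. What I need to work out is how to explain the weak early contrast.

The weak early contrast reflects the normal kinetics of an intact IgG: at 24 h, specific binding is still largely masked by unbound antibody in both tumours. Of the two times, 120 h is the one to use.

An antibody of about 150 kDa circulates for days and enters tumour tissue slowly. After one day, much of the signal comes from blood within the tumour and from antibody that has leaked into the interstitium. Neither requires CEACAM6, so A549 and Huh7 look similar. Over the following days, blood activity falls and unbound antibody drains away, while A549 continues to capture it. Any zirconium-89 that is internalised stays trapped in the cells, adding to the contrast.

Could the two tumour lines simply differ in blood supply or leakiness? That could influence the early ratio, but for it to explain the late fourfold difference, the gap would have to survive blocking, because passive accumulation is not saturated by excess antibody. The 100-fold excess abolishes the gap, so the extra uptake is saturable binding. This also shows that the tracer retained useful binding activity after conjugation and labelling.

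The late scan is practical, since zirconium-89 has a half-life of about 78 h and roughly 35% remains undecayed at 120 h. I'll scan at 120 h and describe the 24 h images as dominated by blood pool and nonspecific uptake.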